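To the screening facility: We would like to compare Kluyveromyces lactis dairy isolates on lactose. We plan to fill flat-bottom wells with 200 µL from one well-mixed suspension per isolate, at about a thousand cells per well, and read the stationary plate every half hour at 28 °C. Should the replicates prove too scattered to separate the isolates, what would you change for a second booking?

Most people would blame unequal founder numbers, but a thousand cells from a mixed suspension vary by only about 3%.

Our concern is how those cells are arranged. When a sparse population grows without moving, it becomes a set of dense spots with bare floor between them. An instrument that views only part of that floor gives a reading that depends on which spots it catches. In baker's yeast, this makes identical wells disagree. We suspect your isolates would behave similarly, in which case real differences on lactose could vanish in the noise.

Use the second booking to find an inoculum that settles into an unbroken lawn. Baker's yeast does so from about OD600 0.01 in 200 µL, measured in a standard spectrophotometer, though we can't promise that figure for K. lactis. Run your present density beside 0.003, 0.01 and 0.03, in quadruplicate and still unshaken. Look underneath after a day, and keep the thinnest start whose wells are uniformly covered and whose curves coincide.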